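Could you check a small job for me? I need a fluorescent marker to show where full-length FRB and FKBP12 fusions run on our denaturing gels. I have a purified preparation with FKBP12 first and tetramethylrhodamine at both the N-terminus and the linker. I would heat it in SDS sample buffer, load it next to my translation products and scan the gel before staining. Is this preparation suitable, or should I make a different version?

Use the preparation you have. Either domain order is acceptable for this job, and so is the second dye.

Those choices matter when the folded fusion has to report rapamycin by brightening in buffer. A linker dye then lowers the fold change, and a single N-terminal dye responds more with FRB first, so a sensor should have one N-terminal ATTO520, FRB leading and an unlabelled linker. Your protein will be denatured in SDS, and you are reading a band's position with no rapamycin response involved.

Heat an aliquot in sample buffer as planned and run a few dilutions beside a molecular weight ladder. Scan with the tetramethylrhodamine settings, confirm that the main band lies near the expected size and choose a loading that is clear without saturating the detector. As with any labelled marker, allow for small mobility differences from dyes and tags. Then store aliquots away from light and load one alongside each set of translation products.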